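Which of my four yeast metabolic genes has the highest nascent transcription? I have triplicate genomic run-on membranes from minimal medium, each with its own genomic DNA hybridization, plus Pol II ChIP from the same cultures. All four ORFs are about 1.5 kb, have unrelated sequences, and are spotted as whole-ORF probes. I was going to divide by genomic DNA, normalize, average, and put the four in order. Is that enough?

Yes, go ahead. Extra correction matters when the genes being compared differ in length or probe design, because run-on signal drops with ORF length more steeply than ChIP signal. Your four share both length and design, so subtracting the difference between the assays' length curves would shift them equally, leaving their order and ratios unchanged.

Divide each spot by its own membrane's genomic DNA signal, normalize the replicates, average, and rank. Show the replicate spread, and treat close values as unresolved. As usual, interpreting signal as rate assumes similar elongation speeds.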